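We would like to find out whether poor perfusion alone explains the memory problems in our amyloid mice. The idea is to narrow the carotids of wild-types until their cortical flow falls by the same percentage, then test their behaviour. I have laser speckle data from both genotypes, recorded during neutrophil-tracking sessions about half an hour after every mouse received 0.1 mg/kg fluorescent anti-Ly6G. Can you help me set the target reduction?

A tracking dose of anti-Ly6G can increase cerebral flow in amyloid mice without doing so in wild-types. It probably makes neutrophils less sticky, which matters mainly where they are blocking capillaries. Matching your current figure could thus make the narrowing too mild, and intact memory might wrongly persuade you that perfusion is unimportant.

Before any surgery, image age-matched mice of both genotypes that have had no antibody. Set your target to 1 − (amyloid flow/wild-type flow) from those recordings.

Next, find out whether the effect occurs in your hands, since the evidence is sparse and other groups' findings conflict. Give those mice your usual label or vehicle, follow the same regions for at least half an hour, and test the genotype-by-treatment interaction.

You can then revisit the old fractional deficit, d. With drift-corrected fractional increases a for amyloid mice and w for wild-types, 1 − (1 − d)(1 + w)/(1 + a) should agree with your new target within the propagated error. Until then, describe the old figure as a post-antibody deficit that is probably too small.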